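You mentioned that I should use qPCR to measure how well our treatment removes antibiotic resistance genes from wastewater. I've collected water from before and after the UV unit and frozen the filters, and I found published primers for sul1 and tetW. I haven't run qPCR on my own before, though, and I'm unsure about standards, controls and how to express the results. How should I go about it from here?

Get the assays working on standards before you thaw any filters. Order synthetic DNA fragments covering sul1, tetW and a 16S rRNA gene target, which tracks total bacteria. Make tenfold dilutions from ten million to ten copies per reaction in buffer with carrier, well away from your setup bench. Start with 20 µL SYBR reactions containing 300 nM of each primer and 2 µL template, for 40 cycles at the published annealing temperature. Look for 90 to 110% efficiency, R² above 0.98 and one melt peak.

Extract the filters with a bead-beating kit such as PowerWater, including an unused filter as a blank, and record the filtered and elution volumes. Run everything in triplicate, with standards and no-template controls on each plate and paired samples together. Test for inhibition with a tenfold dilution, which should add about 3.3 cycles. If it adds much less, work with diluted extract. Some 16S signal in blanks is normal, but it should trail your samples by at least five cycles.

Report copies per mL, calculated as copies per reaction times dilution factor times elution volume, divided by template volume and mL filtered. Log removal is log10 of before divided by after. Also give copies per 16S copy, which shows whether resistance genes become relatively enriched. Your replicates are sampling dates, ideally at least three, and anything below your lowest reliable standard should be reported as below quantification.

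Don't be surprised if you see little removal. UV can inactivate bacteria while leaving most 100 to 200 bp targets amplifiable, so standard qPCR underestimates the damage. Adding an amplicon of about 1 kb where the gene allows, with longer extension and its own standard, gives a more sensitive measure. Your filters also miss most free DNA, so next time keep the filtrate, and plate fresh water with and without antibiotic if you want to know whether resistant bacteria survive.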